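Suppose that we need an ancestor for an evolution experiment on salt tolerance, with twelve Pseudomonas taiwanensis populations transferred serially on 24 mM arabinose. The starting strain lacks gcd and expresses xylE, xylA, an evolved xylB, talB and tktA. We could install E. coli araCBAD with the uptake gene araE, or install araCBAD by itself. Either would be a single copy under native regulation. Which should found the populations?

The first design reinforces a step that the cell may already perform well enough. Such reinforcement has little left to gain, but retains all its power to harm. Detergent used to free nuclei from frozen shrimp digestive gland is an example: thawing has released them anyway, and the treatment can wreck them, probably by direct attack.

Here existing uptake does the work, and AraE is the additional treatment. If it burdens the ancestor, the earliest winners will be cells that have inactivated it. Their improved growth, repeated across populations, could be mistaken for adaptation to salt.

In this host, araE can indeed cause prolonged, irregular lags on arabinose despite its single copy and native promoter, probably because it is expressed too strongly. Choose araCBAD with its divergent promoter region, which can support prompt growth at roughly 0.2 per hour.

Since the outcome has varied among laboratories, compare independent clones of both designs first, without added salt, for up to a week. Use arabinose as well as glucose, which conceals the defect. Sequence the cassette from any late cultures, and found the populations from a verified, unevolved clone with a short, reproducible lag.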